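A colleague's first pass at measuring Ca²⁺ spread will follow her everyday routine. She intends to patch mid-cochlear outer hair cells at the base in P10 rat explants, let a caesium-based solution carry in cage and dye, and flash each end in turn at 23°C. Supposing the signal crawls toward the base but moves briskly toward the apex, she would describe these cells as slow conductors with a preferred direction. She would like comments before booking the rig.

**Review**

That description would not follow from those recordings. Whole-cell loading slows apex-to-base spread in these cells about threefold relative to intact cells loaded with AM esters, so the slow speed cannot safely be assigned to the cell itself. Basally patched cells also show faster spread toward the apex, whereas intact cells show little difference, although that comparison rests on few cells.

The change that matters most is the loading. She should incubate explants for 40 min at 37°C in DMEM with 20 µM NP-EGTA AM, 20 µM Fluo-4 AM and 250 µM sulfinpyrazone, rinse three times in L-15, and image at once. Her flash positions and temperature can stay as planned.

She should expect much larger responses. These probably saturate the dye, which could exaggerate speed and conceal a directional difference. Flat-topped responses call for weaker flashes until the signals are clearly smaller, with any change in speed reported against amplitude.

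I recommend that she book the rig for intact, AM-loaded explants and take both directional speeds from their ΔF/F₀ position–time plots.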